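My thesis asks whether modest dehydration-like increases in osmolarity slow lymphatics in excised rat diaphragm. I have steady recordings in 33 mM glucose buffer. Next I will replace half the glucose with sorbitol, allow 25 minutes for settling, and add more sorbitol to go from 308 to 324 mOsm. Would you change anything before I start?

Treating sorbitol as inert filler is the usual shortcut, but it slows these vessels itself, by about a fifth in your control and probably more in your challenge. You could not attribute the decline to osmolarity.

First confirm that your glucose levels do not depress frequency relative to about 5 mM. Then use 16.5 mM glucose, raising mannitol from 16.5 to 33 mM. Allow only about 20 minutes in mannitol altogether: 5 for baseline and 15 for testing. Do your settling in non-suppressive glucose-only buffer, and validate the mannitol control against it at equal osmolarity.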